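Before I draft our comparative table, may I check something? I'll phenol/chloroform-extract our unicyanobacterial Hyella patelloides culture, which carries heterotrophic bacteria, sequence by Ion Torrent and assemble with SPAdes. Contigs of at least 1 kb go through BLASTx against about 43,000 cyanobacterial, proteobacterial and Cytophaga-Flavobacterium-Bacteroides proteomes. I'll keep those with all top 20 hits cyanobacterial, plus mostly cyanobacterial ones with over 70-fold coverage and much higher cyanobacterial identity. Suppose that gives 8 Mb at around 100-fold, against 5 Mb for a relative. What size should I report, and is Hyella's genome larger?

I'd report about 8 Mb, labelled as a draft assembly, and yes, Hyella's genome is larger, by roughly 60%.

Could the heterotrophs account for the gap? They would have to supply 3 Mb, nearly 40% of what you kept. Their contigs should match their own relatives, and your database covers the usual companions of cyanobacterial cultures. To get through, they would need twenty cyanobacterial top hits, or a majority along with high coverage and much better cyanobacterial identity. A few short contigs might manage that, but megabases won't, and there is no second cyanobacterium in the culture to confuse things.

Going the other way, you may lose some real Hyella sequence, such as horizontally acquired regions, contigs under 1 kb and collapsed repeats. Those losses make the assembly smaller than the genome, so restoring them would only widen the gap. At 100-fold coverage, little should be missing for lack of reads.

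So about 8 Mb against 5 Mb can go in the table.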